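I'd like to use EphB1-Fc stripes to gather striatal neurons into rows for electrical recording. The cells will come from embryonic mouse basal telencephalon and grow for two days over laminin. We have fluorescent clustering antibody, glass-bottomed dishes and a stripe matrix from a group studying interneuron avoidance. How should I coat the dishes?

You're adapting an assay built around a different responder, and a setting adequate for one target can leave another below threshold. Immunologists see something similar when an antibody stains donor cells brightly but barely marks engineered cells with the same receptor variant, probably because they display less.

Copy the usual avoidance dose of 10 µg/mL and interneurons will leave the stripes, but your striatal neurons will stay scattered. You might decide that they can't be gathered.

Trapping them takes more protein. Precluster 50 µg/mL EphB1-Fc with 80 µg/mL antibody and coat for 30 minutes at 37°C. The optimum isn't known, so first compare this with 10 µg/mL plus 30, include matched Fc-only dishes, and confirm by Isl-1 staining that striatal neurons collect on the stronger stripes.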